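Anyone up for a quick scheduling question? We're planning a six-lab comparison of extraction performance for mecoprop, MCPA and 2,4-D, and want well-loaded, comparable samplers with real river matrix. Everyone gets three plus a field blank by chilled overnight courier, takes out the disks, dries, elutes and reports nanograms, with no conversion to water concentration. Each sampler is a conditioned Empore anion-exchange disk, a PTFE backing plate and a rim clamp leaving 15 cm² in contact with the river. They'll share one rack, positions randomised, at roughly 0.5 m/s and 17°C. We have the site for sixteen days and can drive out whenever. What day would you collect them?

The sampler has a disk, a backing plate and a clamp, but no diffusion-limiting membrane. At 0.5 m/s, only a thin layer of water separates the sorbent from the river, so uptake should be much faster than in the covered samplers usually left out for a fortnight. Leaving the linear uptake phase does not matter in itself, because nobody is calculating a water concentration. What matters is whether extra days add herbicide and keep the disks alike.

They may do neither. Mecoprop, MCPA and 2,4-D are anions at river pH, and they compete for a limited number of exchange sites with far more abundant sulfate, nitrate, bicarbonate and dissolved organic matter. Their affinity for the polymer helps retention, but loading could level off within days and then fall as humic material accumulates or river concentrations drop. Meanwhile, a bare disk at 17°C will collect silt and biofilm. Patchy fouling and abrasion could alter loading, drying and elution, adding scatter that would obscure differences between laboratories. Randomising positions prevents systematic favouritism but cannot remove that scatter.

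Collecting early risks lower masses if the river is clean. However, an exposed 15 cm² face in this flow could initially clear on the order of a litre a day, so even 10 ng/L could supply tens of nanograms within a few days, along with plenty of real matrix. The best day depends on the water chemistry, but the likely gain from a second week is small compared with the risk to comparability.

I would collect all the samplers together on day four.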